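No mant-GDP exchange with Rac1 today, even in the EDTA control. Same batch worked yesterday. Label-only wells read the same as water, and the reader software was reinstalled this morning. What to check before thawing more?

The reinstall has probably reset your reader settings, since free mant-GDP should read well above water. Leave the Rac1 frozen and test with about 1 µM label against buffer.

1. Compare the method with yesterday's data file. You want fluorescence intensity, excitation near 355 nm and emission near 445 nm, with any filter positions correctly assigned.
2. Check top reading, plate type, selected wells and read height, then set the gain on a label well, leaving threefold headroom for binding.
3. If it's still blank, read a fresh dilution here and on another instrument. Signal only elsewhere means a reader problem, signal on both means a bad earlier dilution, and none on either implicates the stock.

Once the label reads properly, save the method and rerun the EDTA control first.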